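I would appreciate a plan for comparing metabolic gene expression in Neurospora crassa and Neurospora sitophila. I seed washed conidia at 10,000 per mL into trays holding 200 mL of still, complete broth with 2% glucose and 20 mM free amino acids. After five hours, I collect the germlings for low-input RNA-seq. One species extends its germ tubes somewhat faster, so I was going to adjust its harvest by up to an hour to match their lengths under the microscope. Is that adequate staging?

Filamentous microbes in batch culture can keep growing after they have drained the free amino acids from their medium. When mats have grown for days in a little broth, similar size can thus conceal very different nutrition, and the harvest has to be defined by assaying the spent liquid.

Your cultures contain only 10,000 conidia per mL and grow for about five hours. That is two million germlings per tray. Even allowing a generous nanogram of dry mass each, at 10% nitrogen, they would contain 0.2 mg of nitrogen. The amino acids in a tray supply at least 56 mg. The broth will be essentially fresh at harvest, so staging by microscopy is appropriate.

1. Raise conidia of both species on the same medium, and collect them at the same age. Wash and count them in the same way.
2. Prepare at least four trays per species, each from an independent spore preparation. Use one lot of broth, with the same temperature and lighting throughout.
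3. In a practice run, score germination and germ tube length every half hour near the planned harvest. Choose a length that both species reach within your interval, and check that a tray yields enough RNA for your kit.
4. Stagger the inoculations so that each tray can be collected without waiting. Photograph a few fields just before collection to record length and percentage germination.
5. Dislodge any attached germlings, filter quickly, and freeze them in liquid nitrogen. Keep the handling time equal across trays.
6. Extract RNA and prepare libraries in batches that contain both species.
7. Map reads to each species' own genome and compare one-to-one orthologs, allowing for differences in transcript length. Use the tray as the replicate.

Report the results as differences between germlings at a matched developmental stage, and give the harvest times alongside the germ tube lengths.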